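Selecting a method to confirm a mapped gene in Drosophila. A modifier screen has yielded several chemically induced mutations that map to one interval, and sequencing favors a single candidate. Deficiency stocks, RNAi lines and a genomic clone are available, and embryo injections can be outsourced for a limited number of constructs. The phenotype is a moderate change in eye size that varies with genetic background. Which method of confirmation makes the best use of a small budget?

I'd spend the money on one genomic rescue construct, after cheap complementation crosses. Rescue, together with independent lesions in the same gene, is the most convincing evidence you can buy, provided the alleles are loss of function.

First cross the alleles to each other and to two or three overlapping deficiencies, preferably from the isogenic Exelixis or DrosDel collections. Look for recessive lethality or another clear phenotype in the transheterozygotes, since that is much easier to score and rescue than eye size. Also check whether a deficiency modifies the eye as your alleles do. If it doesn't, they may be gain of function or dominant negative, and rescue could fail even with the right gene.

Check that the clone carries the whole candidate with a few kilobases of flanking DNA and, ideally, no intact neighbors. Have it inserted by phiC31 integration at a site on a different chromosome from your mutations, such as attP40 on the second or attP2 on the third. Allow about three months to get stocks, then test whether one copy reverses the modification for at least two alleles. If you can afford a second construct, put the same fragment with the candidate disrupted at the same site. Otherwise use the empty landing site as your control. Include the transgene without the mutation too, since extra dosage may itself change the eye.

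To manage background, compare siblings raised uncrowded at 25°C. Photograph 20 to 30 flies of one sex per genotype from each of three independent crosses, and measure eye area blind.

RNAi is useful as cheap support, but incomplete knockdown, off-target effects and driver background make it weak proof for a moderate phenotype, and GMR-GAL4 can disturb the eye by itself. If the gene is too large to rescue or the alleles look like gain of function, use the injection budget to recreate one lesion by CRISPR in the screen's starting stock.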